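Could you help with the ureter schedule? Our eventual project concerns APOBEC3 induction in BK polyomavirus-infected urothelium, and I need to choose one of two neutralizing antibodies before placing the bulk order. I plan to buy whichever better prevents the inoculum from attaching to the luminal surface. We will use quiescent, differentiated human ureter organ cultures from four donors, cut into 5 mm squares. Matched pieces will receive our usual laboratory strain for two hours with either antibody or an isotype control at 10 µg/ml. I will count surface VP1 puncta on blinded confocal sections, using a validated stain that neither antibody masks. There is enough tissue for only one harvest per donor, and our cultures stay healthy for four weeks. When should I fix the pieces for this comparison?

Your purchase depends on attachment, so the VP1 you count must come from the inoculum. Quiescent urothelium could take days or weeks to show substantial infection or APOBEC3 induction, but binding needs neither replication nor cell cycling. A late harvest would mix attachment with uptake, shedding and newly made VP1, so the four-week lifespan is no reason to wait.

Could fixing at two hours still mislead? An antibody hiding VP1 would mimic protection, but your validated stain excludes that. Donor differences are handled by matching. Free particles could be fixed onto the tissue, but ordinary rinsing removes them.

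Some bound virus may move inside during a warm incubation, making an antibody that stalls entry look worse at blocking attachment. However, BK uptake takes hours, so I would expect modest distortion, and any further wait would increase it. Antibodies might also clump particles into fewer, brighter puncta, flattering the count without reducing the amount bound. Nothing you describe excludes that, although a different harvest time would not cure it.

Finally, virus can reach the cut edges and stroma of each square. These might bind it more readily than intact umbrella cells do, and that signal would not answer your luminal question.

Fix all pieces at the end of the two-hour exposure, immediately after gentle, identical cold rinses. Score only intact luminal surface away from the cut edges, and check in the same images that total surface VP1 intensity agrees with the puncta ranking. I expect an antibody that blocks attachment to lower both relative to its donor-matched isotype control. I am confident in the timing, though less sure that four donors will separate two similarly effective antibodies.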